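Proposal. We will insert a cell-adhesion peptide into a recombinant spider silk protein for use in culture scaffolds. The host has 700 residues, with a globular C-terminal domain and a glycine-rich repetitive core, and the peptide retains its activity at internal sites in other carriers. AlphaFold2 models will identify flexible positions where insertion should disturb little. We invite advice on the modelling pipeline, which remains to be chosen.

Review. The usual objection, that the peptide may need a free end, is met by its activity at internal sites. My concern is that flexibility will be inferred from a prediction for low-complexity sequence. Search programs can leave such sequence with hardly any aligned relatives, probably as a side effect of rejecting biased matches. Predictors then tend to draw coil, so a lack of information looks like freedom of movement.

With the most convenient pipeline, your whole core could appear safe for insertion, and you might interrupt a fold needed for assembly.

Please specify that coil from ColabFold's default MMseqs2 search will not, by itself, qualify a site. Count non-gap sequences along the core, and search it unmasked with Jackhmmer against UniRef90, small BFD and MGnify. This can deepen repeat alignments by hundreds of times, though the evidence is too narrow to promise it. Generate five models with eight ensemble passes from the merged hits. If a topology recurs, favour its exposed turns, and test several insertions for fibre formation, since the fold will still be unproven.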